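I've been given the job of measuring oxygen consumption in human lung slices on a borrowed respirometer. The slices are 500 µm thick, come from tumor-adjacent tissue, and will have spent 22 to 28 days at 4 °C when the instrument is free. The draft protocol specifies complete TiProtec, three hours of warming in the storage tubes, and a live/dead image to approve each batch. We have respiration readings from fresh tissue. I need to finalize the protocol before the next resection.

The wait matters most here. After three to four weeks, lung slices warmed in TiProtec containing its iron chelators may keep only a half to a fifth of the metabolic activity of chelator-free slices. I could easily mistake that for poor donor mitochondria. The approval image won't protect me, since membrane staining looks similar either way.

I'll therefore drop deferoxamine and LK 614 from the recipe and approve batches by function.

Those rough sizes rest on limited Alamar Blue evidence, so I need to check them for oxygen uptake. After an overnight rest, I'll measure each donor's baseline, then randomize spare punches from one slice between the two formulations. They'll get the full 28 days and the same three hours at 37 °C in their tubes. From triplicates, I'll calculate 100 × (stored rate − blank) / (baseline rate − blank), using a tissue-free chamber as the blank.

Even the better recipe may lose half its activity, so I'll also ask about borrowing the instrument within two weeks of surgery.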